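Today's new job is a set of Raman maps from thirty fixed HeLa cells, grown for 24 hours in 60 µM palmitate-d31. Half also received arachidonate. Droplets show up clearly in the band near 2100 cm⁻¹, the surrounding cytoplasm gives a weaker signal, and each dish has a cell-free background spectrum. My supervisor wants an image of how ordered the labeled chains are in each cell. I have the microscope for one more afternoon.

Disorder broadens this band and moves it upward, so I need standards that span the shapes in these cells. My first thought is to dilute the labeled palmitic acid with oleic acid. But palmitate-loaded droplets can have a narrow, low band that those blends fail to reproduce. The blends turn patchy as palmitic acid increases, probably from incomplete mixing, while the liquid ones are too disordered.

The afternoon is better spent on DPPC-d62 and unlabeled DOPC, which reach nearly all the way to the ordered extreme.

First I'll prepare chloroform mixtures with DOPC/DPPC-d62 ratios, x, of 0 to 8 at intervals of 0.5. I'll dry them on calcium fluoride and collect roughly ten room-temperature spectra across each spot. Before going further, I want agreement within spots and convincing overlays on droplets from both treatments. Support for these standards rests mainly on overlays, so my own repeats must define an acceptable match.

Next I'll trim the references to 2000–2300 cm⁻¹, subtract their slopes and normalize. Regressing each wavenumber's intensity on x, using piecewise cubic Hermite polynomials with knots at 0, 2, 4, 6 and 8, makes a continuous reference y(x).

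Each sufficiently bright pixel then gets a least-squares fit to αy(x) + βb + γν + δ. Here b is the dish background, ν is wavenumber, and neither α nor β may be negative. The fitted x values form the image. I anticipate palmitate-only droplets near 0, cytoplasm around 2–4, and droplets rich in unsaturated fat up to about 5–8.

Finally I'll examine residuals and color any droplet peaking below pure DPPC-d62 as out of range, because it is probably more ordered than its fit says. My legend will explain that x indexes order, measures neither composition nor viscosity, and discriminates poorly at its upper end.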